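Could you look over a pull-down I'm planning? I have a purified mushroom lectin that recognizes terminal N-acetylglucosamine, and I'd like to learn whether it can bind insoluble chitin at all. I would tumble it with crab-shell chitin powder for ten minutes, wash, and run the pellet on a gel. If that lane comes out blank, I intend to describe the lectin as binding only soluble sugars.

Before writing that, compare untreated powder with powder partially digested by chitinase and washed thoroughly. Run your lectin and a non-binding protein on each.

With Cea1A, another end-binding protein, displaying baker's yeast adhere specifically to New England Biolabs chitin beads in quick assays only after such digestion. That may not carry over to soluble lectins, but if it does, your blank lane would mislead you.

If both powders fail, vary digestion and verify lectin activity. Keep untreated powder if it binds specifically. If only digested powder does, adopt it.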